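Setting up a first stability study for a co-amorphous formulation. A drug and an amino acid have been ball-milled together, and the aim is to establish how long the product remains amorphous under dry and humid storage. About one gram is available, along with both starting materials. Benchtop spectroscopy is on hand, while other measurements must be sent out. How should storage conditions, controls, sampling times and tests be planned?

I'd use 25 °C dry, 40 °C dry and 40 °C/75% RH (saturated sodium chloride), adding 25 °C/75% RH to isolate humidity's effect. Store open vials in sealed chambers, allowing 175 mg per condition in several aliquots. Keep 300 mg for baseline tests and a sealed, desiccated freezer reserve.

Send for XRPD, DSC and water content immediately to confirm it starts amorphous. Record spectra of both crystalline ingredients and their physical mixture, and store separately milled drug as your comparator.

Take Raman or FTIR spectra on days 0, 1, 3, 7, 14 and 28, then monthly to six months, watching for either component crystallising. Compare whole spectra with day 0, since a different polymorph can leave a marker band at its amorphous position. Send XRPD samples, tightly sealed, at the first change, and at one month and the end even if the spectra look unchanged, with final HPLC for degradation.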